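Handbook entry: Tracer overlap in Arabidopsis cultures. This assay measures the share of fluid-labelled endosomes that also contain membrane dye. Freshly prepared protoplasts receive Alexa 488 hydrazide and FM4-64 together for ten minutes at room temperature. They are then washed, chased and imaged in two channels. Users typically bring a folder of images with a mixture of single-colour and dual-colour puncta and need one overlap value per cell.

In walled cells, dyes can reach the membrane at different times, which is the reason for loading them together on ice before warming. Fresh protoplasts have no wall to cause that delay. Keep the room-temperature pulse and analyse the images as usual.

1. Confirm that washes and imaging used osmotically matched medium, because swelling or shrinking alters membrane traffic.
2. Exclude damaged protoplasts, since dye entering through a leaky membrane does not report endocytosis.
3. Set thresholds using unstained and single-dye samples, which reveal autofluorescence and bleed-through.
4. Check channel alignment and scan speed, so that one moving endosome is not counted as two differently coloured objects.
5. Divide double-labelled puncta by all Alexa-positive puncta in each cell. Keep this value separate from intensity correlation, which answers a different question.
6. Compare samples at equal chase times, because cargo distribution changes as endosomes mature.

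Single-colour puncta that pass these checks can be reported as observed, with the detection limits stated, and followed up as possible sorting.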